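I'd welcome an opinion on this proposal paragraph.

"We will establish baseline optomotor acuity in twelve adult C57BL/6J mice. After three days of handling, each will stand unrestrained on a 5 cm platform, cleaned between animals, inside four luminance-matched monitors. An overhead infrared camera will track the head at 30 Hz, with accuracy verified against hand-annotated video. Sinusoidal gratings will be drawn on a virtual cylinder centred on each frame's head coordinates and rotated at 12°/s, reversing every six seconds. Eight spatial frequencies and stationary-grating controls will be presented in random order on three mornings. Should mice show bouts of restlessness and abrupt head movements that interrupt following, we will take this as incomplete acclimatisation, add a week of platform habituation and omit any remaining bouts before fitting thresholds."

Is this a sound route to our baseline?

The platform, drift speed and randomised spatial frequencies all suit adult C57BL/6J mice. Sampling is also adequate, since 30 Hz gives about 30 frames during a one-second following movement. What needs more thought is whether the apparatus could produce the behaviour you intend to attribute to poor acclimatisation.

At 12°/s, the grating advances 0.4° per camera frame. If the screens are roughly 20 cm away, a 1 mm error in head position shifts parts of the recentred pattern by roughly 0.3°. Tracking noise small enough to pass comparison with hand annotation could therefore rival the intended motion. Processing delay could add a further jump just after each real head movement, prompting another movement in turn. Habituation would not repair this, and your stationary controls would share the fault if they are also recentred. Near an expected threshold of roughly 0.4 cycles per degree, each stripe is only 1.25° wide, so such jumps could affect measured acuity.

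The neck also has limited travel. A six-second sweep covers 72°, and even a mouse following at half speed would turn 36°. A quick return movement may therefore be a normal reset during successful following. Omitting whole bouts containing these movements risks discarding good responses. Ordinary restlessness remains plausible, but abrupt movements alone cannot establish it.

I am fairly confident that the assay is workable but the automatic acclimatisation explanation is unsafe, although I cannot tell whether your rig has appreciable jitter. I would make two changes. First, before adding habituation, compare short interleaved trials with live and frozen cylinder centres, logging the displayed grating position. If live updating adds jitter or restlessness, smooth the coordinates or hold the centre fixed during following. Second, remove only the fast reset frames and retain the slow following around them, reserving bout exclusion for grooming, rearing and walking. Extra habituation is then reasonable for restlessness that persists with a stable display.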